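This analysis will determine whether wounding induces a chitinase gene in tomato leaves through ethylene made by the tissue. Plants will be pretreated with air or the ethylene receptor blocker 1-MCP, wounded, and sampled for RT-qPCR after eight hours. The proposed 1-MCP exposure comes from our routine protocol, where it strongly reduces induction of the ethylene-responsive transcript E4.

We will first establish a 1-MCP exposure that blocks the chitinase transcript itself. After mapping its eight-hour ethylene response from baseline to plateau, we will apply a fully inducing dose covering plausible wound levels and increase 1-MCP until chitinase stays near baseline without leaf injury. E4 cannot substitute, because a gene that saturates at less ethylene may remain fully induced while E4 falls steeply. This ethylene control will accompany every wounding run. An unchanged wound response will support ethylene independence only when the control is blocked, and will otherwise be classed as inconclusive.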